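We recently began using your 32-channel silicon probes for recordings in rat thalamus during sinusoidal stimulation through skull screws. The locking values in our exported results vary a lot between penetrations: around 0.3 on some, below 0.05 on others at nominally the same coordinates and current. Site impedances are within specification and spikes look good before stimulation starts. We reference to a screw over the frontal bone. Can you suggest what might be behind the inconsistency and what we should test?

The first suspect is stimulation artifact affecting spike detection differently on each penetration. It can create false locking or hide real spikes, even with good impedances and clean baselines. Test in this order:

1. Compare raw traces from a high and a low penetration during stimulation. Clipping, phase-dependent spike shapes or identical events across most channels indicate artifact. The frontal screw may contribute by sitting at a different stimulus potential from the probe. Try a reference near the probe, or common median referencing if nothing clips. Clipping needs a better reference, less current or a wider input range.
2. Check whether you sampled different cells. Small placement errors can change the thalamic nucleus, and neighboring neurons can differ. Compare sorted single units and their phase histograms, and mark tracks with DiI. Particularly if your screws are over the cerebellum, a low scorer may be firing at two phases half a cycle apart, which cancel in the locking value. Recompute with every phase doubled to align such peaks, and judge locking from the larger value once artifact is excluded.
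3. Match spike counts or use pairwise phase consistency. Just 10 unlocked spikes give a locking value near 0.3, so aim for several hundred.
4. Compare anesthetic depth using the prestimulus LFP and bursting, and interleave sham blocks at a steady depth.
5. Measure the stimulus voltage gradient along the probe. Fluid around the screws can shunt current, so keep them dry and insulated.

If it remains unclear, repeat the protocol post mortem with the probe in place. Any locked events that remain are artifact. Include raw traces and a screw layout if you contact technical support.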